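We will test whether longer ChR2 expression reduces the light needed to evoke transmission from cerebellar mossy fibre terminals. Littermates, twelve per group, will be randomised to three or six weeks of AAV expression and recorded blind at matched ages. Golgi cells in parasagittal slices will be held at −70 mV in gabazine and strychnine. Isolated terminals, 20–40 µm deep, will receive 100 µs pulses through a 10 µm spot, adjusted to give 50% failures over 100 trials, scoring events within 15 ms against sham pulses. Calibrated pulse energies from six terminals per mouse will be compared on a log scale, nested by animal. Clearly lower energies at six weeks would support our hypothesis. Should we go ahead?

A failure here can mean either that light did not excite the terminal or that an excited terminal released nothing. Longer expression might affect both, and direct calcium entry through ChR2 could contribute to release. That would matter if we were claiming a change in spike threshold or channel density. Our hypothesis, however, concerns the light needed to evoke transmission, which is what the 50% point measures.

Next we should consider what else the blockers do. Gabazine removes tonic inhibition from granule cells, so a mossy fibre could recruit them and excite the Golgi cell indirectly within 15 ms. Such an event still requires transmission from the stimulated fibre, and both groups receive the same drugs. Spontaneous currents can also fall within the window, but the sham pulses measure that background.

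The light has other effects too. Finding fluorescent terminals can desensitise ChR2, as can repeated testing, but it recovers in darkness over seconds to tens of seconds, and 100 µs pulses should cause little cumulative desensitisation or heating. With the duration and spot size fixed, calibrated energy is a fair measure of dose. Scattering could reach the adjoining axon, but shallow, isolated terminals limit both variation in delivered light and recruitment of other fibres.

Lastly, matching recording ages means injecting at different ages, which could influence transduction. That is an inherent trade-off, and it is the sensible one because synaptic maturation and tissue scattering bear directly on our measurement. Choosing visible terminals could favour the brightest ones at three weeks, but that would more likely shrink the predicted difference than create it. Nesting by animal keeps six terminals from counting as six mice.

I would go ahead as planned, and I am reasonably confident that none of these risks warrants a change. Clearly lower energies at six weeks would support the hypothesis for these injection schedules, while leaving the mechanism open.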